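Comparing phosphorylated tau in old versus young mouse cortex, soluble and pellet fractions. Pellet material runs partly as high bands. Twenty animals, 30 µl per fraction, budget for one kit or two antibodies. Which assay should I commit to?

Commit to western blots and buy two antibodies, one for phospho-tau and one for total tau. Blots let you measure monomer and high bands separately. An ELISA would merge them, may read aggregates unreliably, and with one kit usually cannot distinguish more phosphorylation from more tau.

Unless your hypothesis names another site, I would choose a rabbit anti-pSer396 and a phosphorylation-independent total antibody that recognizes mouse tau, such as Tau-5. AT8 suits tauopathy models but can be faint in wild-type mice. Endogenous mouse IgG heavy chain runs close to tau, so use a light-chain-specific anti-mouse secondary and check a strip without primary.

First pool 1–2 µl from each animal, keeping fractions separate, and run a dilution series to find the linear range. Expect to load around 10–15 µg of soluble protein, and load pellets by equal starting tissue equivalents. Aim for no more than 10 µl per lane, leaving enough for a repeat. Your forty samples fit on four 15-well 4–12% gels, with ages balanced across gels and a pooled reference on each. Wet transfer with the tops of the gels intact.

Two-color fluorescence gives both signals from one loading. With ECL, use duplicate blots, since stripping can remove protein unevenly. Stain for total protein before blocking in a TBS-based buffer, because housekeeping proteins are unreliable in pellets.

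Report phospho-tau relative to total tau for each fraction, plus total tau itself, with each animal as one replicate. Quantify the monomer and high region separately, counting high bands as tau only if the total antibody detects them and the no-primary strip is clean. Treating a spare strip with lambda phosphatase, if you can borrow some, checks phospho-specificity.

SDS-resistant oligomers can hide one epitope while exposing another, so a weak phospho signal in the high bands need not mean little phosphorylation. This may not apply to tau, so check during the pilot by giving some pooled pellet a prolonged incubation in reducing 2× SDS loading buffer. If high bands convert to monomer and the whole-lane phospho-to-total ratio rises, measure pellet ratios on aliquots treated that way.

If much of the pellet signal stays in the wells, add a dot blot with the same antibodies and a no-primary control. I would choose a kit only if your priority were a small change in soluble tau and it measured both phosphorylated and total mouse tau.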